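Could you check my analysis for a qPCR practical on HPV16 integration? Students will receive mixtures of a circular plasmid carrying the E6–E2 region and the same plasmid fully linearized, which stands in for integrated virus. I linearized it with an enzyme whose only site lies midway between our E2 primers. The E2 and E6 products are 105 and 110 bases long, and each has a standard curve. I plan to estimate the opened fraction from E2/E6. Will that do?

Yes, it will. A short E2 target misleads when circles can open outside it, as in patient samples, where you would cover E1 through L1 with 1–2 kb amplicons. Your enzyme cuts between the E2 primers, so every opened molecule loses that signal and keeps E6. Extra amplicons would have nothing more to find.

Run both assays in triplicate, convert to copies and calculate the opened fraction as 1 − E2/E6. Include uncut plasmid, which should give a ratio near one, and fully cut plasmid, which should give nearly zero.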